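A honeybee trained on a scent mixture sticks out its proboscis for each ingredient about equally often. Dilute the ingredients, though, and one can prove much better learnt. Probably a strong smell triggers even a faint memory.

I also read that a yeast transport mutant can fill its peroxisomes normally, because it has far more carrier protein than it needs. With a tenth as much carrier, the mutant fails while normal yeast copes. In both, plenty covers for weakness.

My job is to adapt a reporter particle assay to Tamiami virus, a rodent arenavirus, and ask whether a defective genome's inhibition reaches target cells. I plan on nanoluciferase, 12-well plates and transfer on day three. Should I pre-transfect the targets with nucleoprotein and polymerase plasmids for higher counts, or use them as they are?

Pre-transfection would be my own source of plenty, letting a diminished input produce an undiminished response. The added proteins resemble the spare carrier, and the glow resembles the bee's reflex, so I might dismiss real inhibition. Supplementing targets does hide most interference in the related Tacaribe system, probably by relieving competition for those proteins. I can only suspect it in mine.

Unlike the yeast, my cells need nothing depleted. I'll simply use untransfected targets as the primary readout, provided their control signal clearly beats background from polymerase-free producers and declines with supernatant dilution. Half of each supernatant will go on supplemented cells. If the ratio of signal with the defective genome to signal without is near one there, but lower in untransfected cells, I'll trust the untransfected cells.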